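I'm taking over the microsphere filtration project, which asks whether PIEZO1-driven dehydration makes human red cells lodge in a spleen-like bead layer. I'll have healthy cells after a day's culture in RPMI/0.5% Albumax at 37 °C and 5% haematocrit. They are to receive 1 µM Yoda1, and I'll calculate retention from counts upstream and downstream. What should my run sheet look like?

The natural schedule is to dose, wait half an hour and filter, but that would test cells that have changed shape without detectably losing water. In this medium, measurable dehydration takes around 6 hours. I could credit early retention to the wrong cause, or dismiss dehydration before it had developed.

I'll therefore filter at 30 minutes, 6 hours and 24 hours, always beside time-matched DMSO cells. Each run gets its own fragility curve, because an evening shift says nothing about cells filtered that morning. I'll back up late shifts with pellet water and cation measurements.

My stock and assay check will be fresh, washed cells at 2.5% haematocrit, given 1 µM Yoda1 or DMSO for 30 minutes at 37 °C. The buffer is 149 mM NaCl, 4 mM KCl, 2 mM CaCl2 and 2 mM HEPES, pH 7.4.

Perhaps RPMI's low calcium explains the wait, but I can't assume topping it up would shorten it. I'll link retention to dehydration only for runs whose input cells show a shift toward lower tonicity.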